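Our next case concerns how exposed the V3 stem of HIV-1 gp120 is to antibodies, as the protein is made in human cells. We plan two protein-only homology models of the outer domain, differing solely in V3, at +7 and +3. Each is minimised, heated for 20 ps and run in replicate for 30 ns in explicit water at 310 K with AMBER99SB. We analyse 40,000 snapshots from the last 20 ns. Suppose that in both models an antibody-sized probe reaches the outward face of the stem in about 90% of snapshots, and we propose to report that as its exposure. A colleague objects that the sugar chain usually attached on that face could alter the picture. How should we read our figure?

We should read 90% as the exposure of a sugar-free model and a likely overestimate for the real protein. Human cells normally attach a glycan at Asn301, on the V3 stem, and others lie nearby. Each is a mobile chain of roughly 2 kDa that sweeps a nanometre or two from its anchor, enough to obstruct an antibody over much of so small a face. Our replicates and 40,000 snapshots cannot reveal this, and the two models agree while sharing the same omission. Before reporting exposure, we should add the glycans, sample their conformations thoroughly and repeat the probe calculation. Only then can we estimate how far the figure falls.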